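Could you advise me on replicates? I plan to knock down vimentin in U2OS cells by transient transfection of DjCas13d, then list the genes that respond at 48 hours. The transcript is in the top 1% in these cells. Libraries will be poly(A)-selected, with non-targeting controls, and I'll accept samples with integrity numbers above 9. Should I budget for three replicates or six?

Before counting libraries, consider what admits a sample: the absence of one visible kind of damage. When a signal needs something beyond the event you care about, the event can happen unnoticed. Antibody staining of the copper pump ATP7A, for instance, needs the protein gathered in the Golgi, so a normal amount spread through the cell looks like none.

Your unnoticed event would be Cas13d cutting bystander RNAs after binding its target. The integrity number registers that only if rRNA breaks down substantially. Non-targeting guides leave the enzyme inactive, so they can't subtract it. Your list could overstate vimentin's influence, and six replicates would only make you surer of the wrong genes.

The high-fidelity enzymes differ here. Against abundant transcripts, DjCas13d can push hundreds of genes up or down with rRNA apparently intact, whereas hfCas13d usually knocks down about as well and disturbs far fewer. Not every lab sees this, so pilot both with an untargeted fluorescent reporter, looking for reproducible dimming relative to non-targeting guides at 24 to 48 hours. Budget first for three hfCas13d replicates with each of your targeting and non-targeting guides, and keep money for confirming key hits without Cas13.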